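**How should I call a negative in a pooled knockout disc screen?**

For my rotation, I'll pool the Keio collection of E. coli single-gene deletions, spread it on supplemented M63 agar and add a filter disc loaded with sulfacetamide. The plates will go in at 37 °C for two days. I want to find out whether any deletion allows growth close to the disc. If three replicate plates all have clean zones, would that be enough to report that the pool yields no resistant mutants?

**Best answer:** Not after two days. With sulfacetamide on this medium, resistant mutants, including deletions, are slow to become visible inside the zone. All three replicates would be read equally early, so they could agree perfectly and still miss your hits. The two-day convention works for many other antibiotics, even the folate inhibitor trimethoprim, but sulfonamide plates should get a week.

Here is how to run it.

1. Spread your three library plates and three plates of the parent, BW25113. Use the same lawn density, disc load and disc position throughout, in case those affect when colonies appear.
2. Incubate all six at 37 °C for seven days. Put them in a humid box or a loosely closed bag so that the agar stays moist.
3. If you look at 48 hours, trace the zone edge on the plate base and note any empty zone as inconclusive.
4. Score on day seven. The parent plates show what background growth looks like after a week, so compare against them before getting excited about a colony.
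5. Streak candidates on drug-free agar and identify the deletions. They will grow at normal speed there, which gives no warning of how slow they are with the drug.
6. Retest each one beside the parent in the same disc assay, for the full seven days.

Why they lag is unsettled. They might grow slowly under partial inhibition, or sit idle until the drug spreads out or the lawn releases something protective. You don't need to know which in order to benefit from waiting.

The week is practical know-how, with no head-to-head comparison of scoring days behind it, so the size of the gain and the minimum wait are unknown. Plan on the five extra days, and if the zones are clean then, report "no resistance detected after seven days."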